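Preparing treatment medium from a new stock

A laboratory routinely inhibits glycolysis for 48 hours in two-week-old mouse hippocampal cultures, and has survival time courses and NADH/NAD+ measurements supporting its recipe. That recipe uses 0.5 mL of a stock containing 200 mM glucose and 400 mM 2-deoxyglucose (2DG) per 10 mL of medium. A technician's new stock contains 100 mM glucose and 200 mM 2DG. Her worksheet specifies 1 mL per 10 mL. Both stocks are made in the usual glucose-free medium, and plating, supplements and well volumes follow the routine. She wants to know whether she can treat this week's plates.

She can. Halving both sugars is a concern when it halves what the neurons receive. At a fixed 1:2 ratio, lower final concentrations can kill more cells over two days despite supplying less inhibitor, even at a glucose level tolerated alone. A change of that kind would call for a fresh titration.

Here, however, the worksheet doubles the volume of stock. Final concentration equals stock concentration multiplied by stock volume and divided by final volume. The old recipe gives 200 × 0.5 / 10 = 10 mM glucose, and the new one gives 100 × 1 / 10 = 10 mM. Both give 20 mM 2DG. The cells receive the same medium under the same culture conditions, so the existing validation applies and the work proceeds as usual.

1. Bring 1 mL of the new stock to 10 mL with glucose-free medium, including the usual supplements at their usual final concentrations.
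2. Prepare control medium containing 10 mM glucose and 20 mM mannitol, which matches both the fuel supply and the added osmotic load.
3. Warm and equilibrate both media. Apply them by the established exchange procedure, at the normal volume per well.
4. Incubate for 48 hours and collect the planned measurements.
5. Carry out the routine viability count in sister wells, dividing propidium iodide-positive nuclei by Hoechst-positive nuclei. Compare treated and control wells from the same preparation.
6. Record the treatment as 10 mM glucose with 20 mM 2DG, and label the new stock as tenfold concentrated so that the next user adds the right volume.

No additional concentration series is needed. The strength of the stock has changed only the amount she pipettes.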